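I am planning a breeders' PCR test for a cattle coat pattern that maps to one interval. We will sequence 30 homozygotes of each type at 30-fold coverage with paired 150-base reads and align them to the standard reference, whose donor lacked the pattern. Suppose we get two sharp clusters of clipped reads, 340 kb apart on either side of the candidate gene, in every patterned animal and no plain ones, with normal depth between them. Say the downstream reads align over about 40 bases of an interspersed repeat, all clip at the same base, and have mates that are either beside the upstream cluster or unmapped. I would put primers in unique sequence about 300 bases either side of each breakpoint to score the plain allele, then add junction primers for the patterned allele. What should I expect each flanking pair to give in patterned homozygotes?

Normal depth argues against a deletion or duplication of the 340 kb, and perfect separation of sixty animals rules out sporadic library artifacts. There is a real variant here. If it were an inversion, both flanking pairs would fail in patterned homozygotes, but that depends on both clusters marking real breaks.

What places the downstream reads at that address? Only 40 bases of a sequence found in many copies across the genome. At 30-fold coverage, a true junction should be spanned by dozens of fragments per animal, and an inversion creates two junctions. Across thirty animals, you should have hundreds of pairs anchored in the unique sequence near the downstream site, which is close enough for you to put primers in. Yet none of these mates lies there. Every mate that can be placed lies upstream.

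A mobile element inserted at the upstream site explains this better. Reads entering it from the neighboring unique sequence are clipped, producing the upstream cluster. Reads from within it have no proper home in a reference lacking the insertion, so the aligner puts them on a short matching stretch of a related repeat. They all clip at the same base because the match ends there. Their mates either reach the upstream flank or lie within inserted sequence and go unmapped. On this reading, the downstream site is intact, and using it to score the plain allele would make patterned homozygotes look heterozygous once you added a junction reaction.

So I would expect the downstream pair to give its normal product of about 600 bases in patterned homozygotes, just as in plain animals. The upstream pair should lose that band, giving a longer product or, if the insertion runs to several kilobases, probably nothing under routine cycling. I am fairly confident of this, though the reads do not establish the insert's length. Build the test around the upstream site, and confirm the structure first by long-range PCR and sequencing across it in a patterned homozygote.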